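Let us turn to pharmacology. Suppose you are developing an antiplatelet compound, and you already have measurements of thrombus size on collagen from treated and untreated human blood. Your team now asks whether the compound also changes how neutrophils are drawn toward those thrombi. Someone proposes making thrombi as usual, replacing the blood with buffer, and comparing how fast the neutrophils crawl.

Think about what that does to your untreated control. Its neutrophils head upstream while flowing blood feeds the thrombi. Take away the blood, or just stop it moving, and they slow down and lose their bearings. You have abolished the response before your drug could affect it. We suspect growing thrombi shed plumes of attractant, although those plumes have only been modeled.

So you film in flowing whole blood. Put DiOC6 and Hoechst straight into fresh hirudinated samples containing compound or vehicle. Perfuse over fibrillar collagen at 100 s⁻¹, calculating flow as shear times width times height squared, divided by six. Load thirty minutes' worth plus dead volume, and record the final twenty. Yes, the thrombi will grow, so trace their edges over time.

Now, what do you score? Speed alone will mislead you, because aspirin can remove direction while leaving speed intact. Measure each crawling step's angle to the flow, and ask whether cells stay nearer thrombi than matched random tracks do. Once your vehicle control shows both upstream bias and proximity, you can interpret the compound.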